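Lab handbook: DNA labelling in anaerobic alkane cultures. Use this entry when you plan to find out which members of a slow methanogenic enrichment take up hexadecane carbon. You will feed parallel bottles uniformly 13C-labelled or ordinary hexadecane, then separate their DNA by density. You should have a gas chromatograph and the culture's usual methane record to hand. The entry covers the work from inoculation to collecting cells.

A methane time course on ordinary hexadecane does not establish the time course on labelled hexadecane. The labelled substrate can be degraded many weeks later, so collecting everything on one day risks mismatched growth stages and scant heavy DNA. Nobody knows whether the isotope or the preparation is responsible, and each culture and lot needs its own check.

1. Start labelled, unlabelled and substrate-free bottles from a single culture, at least three of each, so that they share an inoculum.
2. Add labelled spares and book additional months, because some bottles may stay inactive long after others start.
3. Read methane in each bottle weekly or fortnightly. This costs far less than repeating the incubation.
4. Subtract the substrate-free methane and overlay the curves, so that background production is not mistaken for alkane degradation.
5. Keep incubating quiet bottles, since a late start can still give usable labelled DNA.
6. Collect only active bottles, each treatment in its own exponential phase, so that the gradients are comparable. Use a common day only if the curves overlap.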